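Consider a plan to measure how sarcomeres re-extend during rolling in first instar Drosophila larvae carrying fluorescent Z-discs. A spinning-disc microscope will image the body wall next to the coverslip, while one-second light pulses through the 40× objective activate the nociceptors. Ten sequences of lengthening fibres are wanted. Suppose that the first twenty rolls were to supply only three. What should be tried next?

Before adjusting exposure or pulse strength, look at the geometry. The cue comes from a fixed side, and only that side is visible. Any movement that is aimed relative to its cue can then turn the same stage toward the observer again and again. A stage that occurs in every cycle will seem rare, however good the images are.

Rolling fibres shorten on entering the C-bend and lengthen on leaving it. Second instars are known to roll toward nociceptive input, and stimulation through the objective shows their contracting side about 80% of the time, probably because the closer sensory cells receive more light. A thinner first instar might be lit more evenly, so here the bias is only a suspicion. If it holds, time spent improving the optics would do little for the yield.

First classify all twenty rolls, including the rejects, as shortening, lengthening or unreadable. A preponderance of clear shortening views would suggest that the trigger is selecting the phase. In that case, try activating the downstream Goro command neurons, which can give both views, and check the proportion in these younger animals. Lighting the nociceptors from the opposite side should also help, provided that the imaging laser does not dominate activation, but this remains untested. If the original trigger has to stay, allow six or seven rolls per usable sequence, or about seventy in all.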